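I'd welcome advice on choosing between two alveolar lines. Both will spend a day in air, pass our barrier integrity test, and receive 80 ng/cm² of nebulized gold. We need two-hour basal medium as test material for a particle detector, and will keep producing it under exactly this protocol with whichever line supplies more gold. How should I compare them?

Leaky monolayers are the obvious worry, but your integrity test covers that.

You are also comparing lines that may differ in more than their cells, which misleads when the outcome is assigned to one cause. Disease genes, for instance, can look unusually connected simply because of the functions they serve. Here, a deeper surface liquid might delay gold and make an epithelium seem slow.

But that error requires a claim about the epithelium. You only want the greater yield, under conditions you'll keep using. Gold delayed by liquid is just as unavailable as gold delayed by cells.

So compare them directly. Expose replicate inserts together, wash their undersides and move them to fresh plates as usual. Measure basal gold at two hours, and take the line that supplies more.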